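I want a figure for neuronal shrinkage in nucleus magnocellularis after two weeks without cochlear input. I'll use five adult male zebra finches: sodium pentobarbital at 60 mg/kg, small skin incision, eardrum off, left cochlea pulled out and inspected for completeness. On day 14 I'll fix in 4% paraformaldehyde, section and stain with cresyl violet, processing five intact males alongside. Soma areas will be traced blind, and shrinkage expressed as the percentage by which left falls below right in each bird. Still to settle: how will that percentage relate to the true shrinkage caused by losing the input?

Each nucleus magnocellularis receives auditory nerve input only from its own side, so the left is deprived while the right keeps its drive. Could the pentobarbital or incision leave a lasting change in soma size? To distort the percentage, either would have to affect one nucleus more than the other. A single systemic dose reaches both equally and clears long before day 14, and a small skin wound has no plausible route to shrinking these neurons on one side. Fixation shrinkage also cancels within each brain, and the intact birds will show any natural asymmetry. The left-right percentage should therefore match the true loss of soma area from deafferentation, within sampling error.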